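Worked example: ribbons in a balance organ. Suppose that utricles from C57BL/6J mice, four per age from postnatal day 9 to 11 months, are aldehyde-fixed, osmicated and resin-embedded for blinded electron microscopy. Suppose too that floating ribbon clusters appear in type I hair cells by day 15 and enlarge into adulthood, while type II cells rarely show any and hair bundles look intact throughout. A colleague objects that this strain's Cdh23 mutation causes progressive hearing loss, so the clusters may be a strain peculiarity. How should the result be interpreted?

Your colleague's concern has a reasonable basis, because cadherin 23 forms part of the tip link in vestibular as well as cochlear hair cells. Impaired transduction could conceivably alter ribbons, and intact bundles do not prove that tip links work normally.

To explain your result, though, the allele would have to disturb utricular synapses by day 15, and do so almost exclusively in type I cells. The C57BL/6J variant is a mild one, whose main effect is cochlear loss that starts at high frequencies in young adulthood and progresses over months, with balance comparatively spared. Your clusters appear well before that, while type I cells and their calyces are maturing. Type II cells also depend on cadherin 23 yet rarely have clusters, and the bundles still look intact at 11 months. None of this strictly excludes a contribution, but together it makes Cdh23 damage an unlikely cause. Enlargement into adulthood is the feature most compatible with the objection, but continued maturation or accumulation explains it just as well.

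Fixation damage is also a poor explanation, since neighbouring type II cells went through the same processing, and brief fixation is unlikely to assemble ribbon clusters that grow with age.

I would interpret the clusters as a feature of type I hair cell maturation that persists into adulthood, most likely normal and unrelated to the hearing loss. State that they were observed in C57BL/6J mice, and leave their function open. Examining CBA/CaJ or Cdh23-corrected mice would extend the finding, but your present conclusion does not need to wait for that.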